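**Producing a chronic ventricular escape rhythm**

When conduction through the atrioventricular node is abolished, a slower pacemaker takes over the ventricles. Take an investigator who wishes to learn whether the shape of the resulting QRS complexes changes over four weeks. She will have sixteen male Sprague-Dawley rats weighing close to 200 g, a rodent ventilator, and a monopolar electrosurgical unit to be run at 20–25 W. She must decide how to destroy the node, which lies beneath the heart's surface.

Most operators would reach for a needle, reasoning that a buried target needs a penetrating electrode. In rats of this description, however, a needle embedded at these settings often sticks, and fatal bleeding follows. Penetration is also unnecessary. Current applied at the surface produces four-week block in most such animals, with a remaining mortality of around ten percent. Injection is a poor alternative in these rats, since ethanol and formaldehyde seldom give durable block and formaldehyde often kills.

The electrode is made from a straight 3 cm length of iron wire, 0.8 mm in diameter. Polish the end until it is smoothly rounded, and bind the wire to the electrosurgical pencil with insulating tape. Width matters, because a 2.0 mm tip usually contacts the aorta and causes fatal hemorrhage.

Anesthetize and ventilate the rat, give analgesia, and put the return electrode on its back. Open the third intercostal space on the right. Drawing back the right auricle with a sterile cotton swab reveals a fat pad between the auricle and the aortic root. Seat the tip gently between this pad and the aorta, leaving the muscle unpierced and the vessel untouched. In coagulation mode, deliver either 20 W for 5 seconds or 25 W for 3 seconds, which perform about equally.

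Block appears as P waves bearing no fixed relation to slow, regular ventricular complexes. If it is absent after one minute, make a second and final application. Observe the animal closely for two hours, and obtain five-minute tracings after one, two and four weeks.

Electrode performance is not uniform from one laboratory to another, and some use needles successfully. Before committing the cohort, examine sticking and aortic clearance on fresh cadaver hearts, then operate on a small approved pilot group. Adopt the technique if first-hour bleeding deaths are few and most operated rats remain blocked at four weeks, and otherwise modify the tip or power.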